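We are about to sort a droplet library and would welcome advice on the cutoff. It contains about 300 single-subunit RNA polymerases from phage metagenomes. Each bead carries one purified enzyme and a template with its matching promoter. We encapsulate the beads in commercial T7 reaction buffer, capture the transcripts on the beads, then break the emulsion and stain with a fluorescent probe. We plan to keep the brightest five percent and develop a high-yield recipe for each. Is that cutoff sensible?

Add a pH 6.5 emulsion before choosing any cutoff. Some of these polymerases may work best in a narrow, mildly acidic range and make roughly two to six times less RNA in T7 buffer. Your sort would remove them before recipe development could reveal their value. An emulsion at 7.0 could still miss most of their activity.

Split the beads between 40 mM MES at pH 6.5 and HEPES at 7.5, with T7 control beads for both. Avoid acidifying Tris, which buffers poorly there. Verify pH at 37 °C with NTPs and magnesium added, and use premade RNA to check that capture is comparable.

Wash and stain both pools in one neutral buffer, then use identical detector settings. Keep enzymes that are bright in either pool, scoring their better background-subtracted signal against T7's better signal.

Titrate the recovered enzymes, including weaker active ones, from pH 6 to 9 in half units. Confirm finalists by purified mass multiplied by full-length fraction. Nobody yet knows how widespread acidic optima are, but sequencing both sorted pools will indicate which of yours benefit.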